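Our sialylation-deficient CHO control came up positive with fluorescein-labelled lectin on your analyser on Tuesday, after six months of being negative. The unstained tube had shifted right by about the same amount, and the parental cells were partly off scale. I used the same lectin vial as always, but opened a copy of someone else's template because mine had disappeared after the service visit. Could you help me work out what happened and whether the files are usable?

The borrowed template almost certainly had a higher voltage or gain on the fluorescein detector. Unstained cells contain no lectin, so their matching shift points to the instrument, and the same increase would push the parental cells off scale. Your control is very probably still negative.

To confirm this, compare the detector settings in Tuesday's FCS files with those in an older run (usually the $PnV or $PnG keywords). Then divide the control's stained median by its unstained median for each day. Similar ratios mean its staining hasn't changed.

- If the voltage differs, that is your likely explanation. Check that the filter, compensation and area or height parameter match too.
- If the settings match, the service may have changed the sensitivity through realignment or a replacement part. The QC bead records from before and after the visit should show this.
- If neither has changed, suspect higher autofluorescence from fixation or unhealthy cells, and repeat with a fresh culture and a viability dye.

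The files are partly usable. You can call samples positive or negative after redrawing the gates against Tuesday's controls, and compare on-scale samples within that run. The parental mean is unreliable because clipped values cannot be recovered, although the median survives if well under half the events are off scale and it lies in the detector's linear range. Don't pool raw intensities with earlier runs, and repeat anything that needs precise normalisation to the parent.

For the next run, rebuild your template from an old file, which many acquisition programs can import settings from. Treat those voltages as a starting point after the service, and check that the stained parent sits comfortably below the top of the scale before recording. Bring unstained and stained tubes of both lines, then run fluorescent beads and note their median as a target for future sessions. Export a copy of the template to your own storage so it survives the next visit.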